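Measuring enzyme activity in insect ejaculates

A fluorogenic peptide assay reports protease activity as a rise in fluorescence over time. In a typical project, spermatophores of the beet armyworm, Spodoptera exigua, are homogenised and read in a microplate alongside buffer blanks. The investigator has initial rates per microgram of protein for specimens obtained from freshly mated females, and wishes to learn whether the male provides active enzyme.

The choice of specimen matters more than any instrument setting. A spermatophore formed inside a female may retain her enzymes despite washing, and fluorescence does not reveal their source.

In this species, dissection is avoidable because an interrupted male goes on to build a whole spermatophore. Pair unmated adults after lights-out and time the onset of copulation. At five minutes, draw them gently apart and house the male in a clean vessel. Collect the spermatophore when it has stopped growing, rejecting any that is damaged or unfinished. The waiting time must be worked out with practice pairs.

Snap-freeze without delay, since protein cleavage proceeds even in these specimens, which points to proteases of male origin. Omit inhibitors from the portion used to measure activity, as they would suppress the signal, but include them in any portion kept for blotting.

Support for male cleavage comes from one protein, and brief coupling may leave female traces. Each plate should therefore also carry naturally formed spermatophores and reproductive tracts from virgins of each sex.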